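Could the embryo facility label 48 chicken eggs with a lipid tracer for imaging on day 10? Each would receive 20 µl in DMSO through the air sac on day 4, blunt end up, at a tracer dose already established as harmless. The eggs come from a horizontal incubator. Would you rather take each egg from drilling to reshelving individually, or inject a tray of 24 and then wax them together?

Tracer toxicity would be most people's concern, but your dose is already known to be tolerated. What separates your options is that one leaves dosed specimens waiting in the position chosen for the operator's convenience. If that position keeps living tissue beside a liquid that hasn't yet dispersed, the wait becomes part of the exposure.

In an upright egg, the young embryo floats just under the air sac, where it probably meets concentrated DMSO. Even a few minutes like this reportedly increases mortality, although that comes from bench experience and the size of the penalty is unknown. The tray method could cost you imaging specimens, especially among the first eggs injected, and cast suspicion on a good tracer.

We'll therefore work individually. With labels, molten paraffin and a horizontal rack ready, we'll disinfect and drill one egg, and deposit the 20 µl on the inner shell membrane without piercing it. We'll seal it and lay it on its side within seconds, before writing anything or touching the next. Please reserve horizontal space at 37.5°C and 60% humidity, since the eggs will go back lying down, with no upright rest.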